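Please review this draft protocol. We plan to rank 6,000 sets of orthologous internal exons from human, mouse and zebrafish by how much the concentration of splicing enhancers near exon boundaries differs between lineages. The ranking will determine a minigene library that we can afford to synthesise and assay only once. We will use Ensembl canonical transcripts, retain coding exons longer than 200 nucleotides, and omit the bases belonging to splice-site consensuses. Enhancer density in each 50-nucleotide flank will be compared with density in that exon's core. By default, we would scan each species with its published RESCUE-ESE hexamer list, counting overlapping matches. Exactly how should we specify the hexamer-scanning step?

I want a high rank to mean that the exons differ between lineages, so I need to see what else could produce one. Splice-site consensuses are already removed. Exons over 200 nucleotides leave roughly 100 or more for the core, so the regions will not overlap. Counting overlapping matches is reasonable if I express density as matching start positions divided by available positions.

The separate lists bother me more. Each was inferred statistically from its own genome, using enrichment in exons over introns and in exons with weak splice sites. Membership therefore reflects intron composition, sample size and thresholds as well as enhancer activity, and the lists differ in length and content. I could put an identical sequence in all three species and get three different scores.

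Does comparing flank with core cancel that? A ratio would cancel a uniform difference in hit rate, but particular hexamers fall in particular places. A purine-rich repeat in one flank, recognised by only one list, would create an apparent lineage difference without any substitution. Selecting the extremes of 6,000 sets would enrich for such cases, and I would then synthesise them.

A shared list will miss some truly lineage-specific enhancers. I can accept that, since the SR proteins are well conserved among vertebrates and absence from a list is weak evidence of inactivity. The intersection of the three lists avoids favouring one species, though it makes matches sparser. With only about 45 positions per flank, one substitution can remove several overlapping hits, so raw ratios would be unstable.

The default runs a real risk of ranking differences between the lists, and I would replace it. I would scan all three species with one fixed set, the hexamers common to all three lists, on the sense strand in one-base steps, counting overlaps and only windows wholly inside a region. Before ordering, I would standardise each between-lineage difference in flank-minus-core density against synonymous-codon shuffles of those exons, so that sparse, clustered hits do not dominate.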